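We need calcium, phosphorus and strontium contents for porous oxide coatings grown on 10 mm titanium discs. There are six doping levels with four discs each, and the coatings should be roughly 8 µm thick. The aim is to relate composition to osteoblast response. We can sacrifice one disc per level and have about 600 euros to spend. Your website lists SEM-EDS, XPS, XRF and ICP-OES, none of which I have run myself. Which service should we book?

Book SEM-EDS first, then ICP-OES on the six discs you can sacrifice. EDS shows the pores and compares composition, but is only semiquantitative on rough coatings. ICP-OES dissolves the coating and gives reliable totals for all three elements.

1. Request a quote for about two hours of SEM-EDS and six digestions with ICP-OES. If both exceed 600 euros, keep the ICP-OES.
2. Have three areas measured per sacrificial disc at 15 kV. Ask for carbon if a conductive coating is needed, because gold and platinum overlap phosphorus.
3. Send those same discs for digestion, with an acid blank. Mention that they carry titanium oxide, which usually needs hydrofluoric acid to dissolve fully.
4. Ask for micrograms of each element per disc, then divide by coated area and calculate the molar ratios Sr/(Ca+Sr) and (Ca+Sr)/P.

This leaves three discs per level for cells, but won't show variation between discs. If they were coated in separate runs, nondestructive XRF for strontium on all 24 is a better companion to ICP-OES than EDS. Skip XPS for now, since it sees only the outer 10 nm or less.

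During culture, freeze the spent medium and some unused medium. Cells respond to released strontium, which you can measure when funds allow.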